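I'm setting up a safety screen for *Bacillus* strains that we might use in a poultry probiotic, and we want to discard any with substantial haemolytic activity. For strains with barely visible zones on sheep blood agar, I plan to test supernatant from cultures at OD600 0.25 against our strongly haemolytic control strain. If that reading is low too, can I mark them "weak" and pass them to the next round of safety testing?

Add a denser harvest before passing them. In *Brachyspira hyodysenteriae*, an isolate can be weak on agar and at OD600 0.25, yet lyse as much as the strong reference at 0.55. That doesn't prove your strains will do likewise, but your screen could miss it if they did.

Start by sampling at OD600 0.25 ± 0.05 and 0.55 ± 0.05, with your strong control and a known weak *Bacillus* matched at each. Those densities come from a very different organism, so check your growth curves and add a later sample if both fall early in growth.

Run the supernatants on sheep erythrocytes with fresh broth and 2% Triton-X controls, read at 450 nm, and judge each harvest against the equally dense control. If a candidate catches up, compare twofold dilutions of the two supernatants. Complete lysis can make unequal samples look alike, so rely on the partly lysed wells to tell whether they really match.

Keep every reading with its density, and advance only the strains that remain low at all harvests.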